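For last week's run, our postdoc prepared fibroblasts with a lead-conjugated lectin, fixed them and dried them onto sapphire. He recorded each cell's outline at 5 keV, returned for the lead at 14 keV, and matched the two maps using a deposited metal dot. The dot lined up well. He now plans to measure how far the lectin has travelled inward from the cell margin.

Fluorescence maps are built point by point while the specimen absorbs radiation, so his lead maps show whatever the outline scans left behind. At 5 keV, even a dried fibroblast may contract, which would mimic inward travel however well the dot matches.

Before quoting distances, he should map fresh cells at 14 keV first and finish at 5 keV, dwelling only long enough to see the margin. Reports of contraction are inconsistent, so he should test for it by comparing cell widths in optical images taken before and after scanning.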